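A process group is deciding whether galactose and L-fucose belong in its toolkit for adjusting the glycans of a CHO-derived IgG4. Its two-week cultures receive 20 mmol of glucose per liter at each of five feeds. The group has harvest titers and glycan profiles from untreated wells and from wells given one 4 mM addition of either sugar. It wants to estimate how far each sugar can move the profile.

Harvest glycans reflect the sugar available throughout production. These wells received 100 mmol/L of fed glucose and 4 mmol/L of test sugar, making the latter under 4% of fed sugar. A flat response there says little about larger shares, however precise the measurement.

To control the share, fix the total sugar per feed at S and require test sugar to make up a fraction f. It follows that:

Test sugar = f × S

Glucose = (1 − f) × S

Divide each amount by its stock concentration to get volumes. On a molar basis, f = 0.33 here means 6.6 mmol of test sugar and 13.4 mmol of glucose per liter, at every feed.

Alongside glucose-only controls, try 10, 21, 42 and 83% galactose, or 8, 17, 33 and 67% fucose. Lower f if glucose runs out, and select the smallest effective fraction with acceptable titer.

This arithmetic does not prove competition with glucose, because dose and timing have changed too, and not every laboratory sees a benefit. Check by giving parallel wells the same test sugar schedule with all their glucose.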